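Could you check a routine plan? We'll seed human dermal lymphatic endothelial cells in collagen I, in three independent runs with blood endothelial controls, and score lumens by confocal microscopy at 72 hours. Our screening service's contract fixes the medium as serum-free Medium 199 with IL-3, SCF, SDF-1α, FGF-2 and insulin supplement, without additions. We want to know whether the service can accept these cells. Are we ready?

You're judging two cell types under conditions built for one, an arrangement that can make the outsider look less able than it is. That may well happen here. Dermal lymphatic cells given only those factors mostly produce cords that appear to collapse, though they make open networks when forskolin, IBMX, SB239063 and tubacin are present from the first feed.

But a poor showing misleads only if you apply it to conditions other than those tested. Your contract makes the test medium the only one the cells would ever receive. Failure in it would be the correct answer to your question, however well they might do elsewhere.

Go ahead as written, and report whether the cells form tubes under the service's conditions.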